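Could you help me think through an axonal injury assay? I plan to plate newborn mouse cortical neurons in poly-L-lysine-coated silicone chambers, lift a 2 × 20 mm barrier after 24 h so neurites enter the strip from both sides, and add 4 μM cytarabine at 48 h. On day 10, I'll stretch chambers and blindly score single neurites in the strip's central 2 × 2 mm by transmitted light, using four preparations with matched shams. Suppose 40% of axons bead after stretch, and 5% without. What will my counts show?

The main thing to check is whether the neurites you score represent axons, since transmitted light won't reliably distinguish them from dendrites. Your 2 × 2 mm window spans the full width of the strip, so it includes both edges. However, cortical dendrites at day 10 typically extend only roughly 100–200 μm, whereas axons can grow a millimetre or more in the nine days available. Dendrites will be largely confined to the crowded margins, where isolated neurites are hardest to score anyway. Even if a fifth of your scored processes were dendrites and none beaded, you would see 32% against 4%. The real dilution should be smaller, particularly as injured dendrites can bead too.

I also considered whether cells could repopulate the strip after you lift the barrier, bringing dendrites with them or obscuring the axons. That would require substantial migration across a wide gap. Attached neuronal cell bodies move little on that scale, and cytarabine arrives only a day after the barrier comes off, limiting glial expansion. A few stray cells won't change the proportions appreciably.

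Finally, axons lying across a uniaxial stretch experience less strain than those lying along it. That affects how many bead, but your supposed 40% already describes that outcome. It would distort the count only if you preferentially selected one orientation, and your window gives little reason to expect strong selection.

Your counts should show close to 40% beaded neurites after stretch and about 5% in shams, a difference of roughly 35 percentage points that should be clear across four preparations. The strip's geometry gives you a predominantly axonal population, so you can reasonably read the increase as stretch-induced axonal beading with the plan as it stands.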